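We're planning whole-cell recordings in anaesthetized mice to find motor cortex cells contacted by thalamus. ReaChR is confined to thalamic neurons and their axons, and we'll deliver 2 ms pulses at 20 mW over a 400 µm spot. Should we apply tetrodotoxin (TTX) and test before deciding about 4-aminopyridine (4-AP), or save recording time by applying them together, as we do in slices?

Most people would first worry about labelled cortical cell bodies imitating long-range input, but your restricted expression removes that concern.

What catches my attention is a rescue step being imported before anyone has seen a loss. How much a blocker removes can differ between preparations, and supplying the rescue simultaneously hides whether it was ever needed. In slices, TTX stops evoked release and 4-AP restores the direct part. With a premix in your mice, you would credit 4-AP for the remaining responses and go on exposing every animal to a convulsant for nothing.

Take the first route, and expect to stop after TTX. In vivo at your light level, monosynaptic potentials withstand it while polysynaptic ones disappear. Presumably the opsin depolarizes terminals enough to release transmitter, though nobody has established why slices behave differently.

Collect a baseline, then put 1 mM TTX on the surface, about a thousand times your bath concentration. Much less might spare deep relay neurons. Check that the cell can no longer fire to injected current, and repeat the stimuli. If a pathway known to be direct fails this test, examine illumination and expression before reaching for 4-AP.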